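Dear student,

A gasdermin D blot is meant to show how much of that protein has been cut into its pore-forming form. In cells infected with mycobacteria, though, another fragment can lie almost on top of the right one. Unless the two are resolved beside a known activated sample, activation is overestimated.

Assays of LC3B have a related flaw. Attachment to lipid speeds the protein through a gel, but a soluble intermediate can keep pace with it. Spinning down the membranes tells them apart. In either assay, two substances contribute to a signal and just one receives the credit.

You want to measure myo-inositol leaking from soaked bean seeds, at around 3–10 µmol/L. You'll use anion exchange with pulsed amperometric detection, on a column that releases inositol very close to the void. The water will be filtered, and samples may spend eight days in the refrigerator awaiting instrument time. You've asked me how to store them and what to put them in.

Your inositol will have had almost no chance to part company with anything else, and whatever accompanies it and excites the detector will be included in its area. Think of the peak as the crowded band, and of anything acquired in storage as the extra fragment or intermediate. Your seeds would seem leakier than they are, especially those whose samples waited longest.

I raise storage because of what happens to arginine, another barely retained analyte, in HPAEC-IPAD. People worry that it will stick to glass, yet unwashed glass vials actually add a co-eluting peak, which climbs to roughly 2.5 µmol/L over a refrigerated week. The substance is unidentified, and I can only suspect that it would affect inositol.

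You have an advantage over the protein chemists, since you can examine your suspect with no analyte present. Fill glass and polypropylene vials with pure water, inject some at once and the rest after eight cold days, and compare them with an inositol standard. Make polypropylene your provisional choice for samples, standards and blanks. Adopt it if its stored blank is below 0.15 µmol/L, a twentieth of your lowest expected concentration.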